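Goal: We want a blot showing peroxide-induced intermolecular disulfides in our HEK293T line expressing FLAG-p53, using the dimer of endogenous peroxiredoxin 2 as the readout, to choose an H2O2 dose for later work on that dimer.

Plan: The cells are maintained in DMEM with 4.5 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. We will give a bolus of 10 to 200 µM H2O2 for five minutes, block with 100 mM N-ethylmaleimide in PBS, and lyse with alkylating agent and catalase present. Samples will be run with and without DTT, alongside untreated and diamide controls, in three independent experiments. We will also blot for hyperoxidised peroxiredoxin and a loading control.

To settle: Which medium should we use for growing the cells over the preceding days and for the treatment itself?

The dimer band will show how much peroxiredoxin 2 is caught between oxidation by peroxide and reduction by thioredoxin when we add the block. Our medium can affect both sides of that balance, so a faint band could mean that little peroxide arrived or that the cells recycled the dimer quickly.

We have already covered the main handling problems. N-ethylmaleimide and catalase should prevent dimers forming during lysis, DTT tests that the linkage is a disulfide, and the hyperoxidation blot should reveal whether high doses are trapping the protein as monomer. Diamide, however, oxidises thiols directly, so it could work perfectly even if the medium were destroying our peroxide.

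That matters because our recipe does not mention pyruvate, which many high-glucose DMEM formulations contain at 1 mM. This is at least five times our top dose, and we would expect it to consume a substantial share within five minutes, or more if we prepared the dilutions ahead. Serum can also remove peroxide, and spent medium contains pyruvate released by the cells. Plain PBS would avoid these losses but withdraw the glucose that supplies NADPH, potentially exaggerating the dimer by slowing its reduction.

The preceding days matter for a different reason. Thioredoxin reductase and the glutathione peroxidases that compete for peroxide need selenium, which in our medium comes from serum and may be limiting. A different serum lot could therefore shift the dose response. Adding selenite might shift it too, but we want a working dose for these cells as we normally keep them, so consistency should be enough. Any pyruvate in the growth medium should largely leave with a rinse.

We will therefore keep growing the cells in our usual DMEM with 10% serum, then rinse and treat in warm DMEM containing glucose and glutamine but no pyruvate or serum, adding freshly diluted peroxide at the last moment. Controls will get the same change. We are fairly confident this will give an interpretable titration. To make the dose carry over to the later work, we will reserve one serum lot and hold the cell number per volume of treatment medium constant, since the cells themselves rapidly deplete a bolus.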